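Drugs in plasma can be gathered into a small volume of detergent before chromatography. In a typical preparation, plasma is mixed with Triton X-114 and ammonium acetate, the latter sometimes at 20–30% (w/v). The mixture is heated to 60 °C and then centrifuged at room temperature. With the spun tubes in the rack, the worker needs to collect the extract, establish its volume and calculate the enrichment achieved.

Withdraw any aqueous liquid lying beneath the detergent before measuring or diluting the extract. At these salt concentrations, the viscous detergent phase may occupy the middle of three layers. When it does, decant the top layer, advance a microsyringe needle to the bottom of the tube, and aspirate the lowest layer slowly. Centrifuge again to reveal residual water, measure the detergent volume, Vs, and dilute with ethanol.

The theoretical enrichment before dilution is Vsample/Vs, where Vsample is specified as either plasma or total mixture. Decanting alone substitutes Vs + Vlower for the denominator, Vlower being the retained aqueous volume. Enrichment is consequently understated, and the extract carries extra salt into the analysis. Collecting the uppermost layer also fails, since that layer is aqueous.

At 10% salt or less, the detergent generally lies at the bottom of two layers, and decanting is sufficient. These boundaries rest on limited evidence, so the layers should be counted in a pilot plasma tube whenever conditions change.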